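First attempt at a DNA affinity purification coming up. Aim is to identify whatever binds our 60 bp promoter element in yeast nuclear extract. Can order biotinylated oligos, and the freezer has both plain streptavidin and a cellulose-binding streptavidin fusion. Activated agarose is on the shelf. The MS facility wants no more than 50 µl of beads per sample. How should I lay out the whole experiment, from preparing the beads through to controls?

Couple the plain streptavidin to your agarose and compare the wild-type element with a binding-site mutant, in triplicate. Capacity will be ample, so the cellulose fusion offers little advantage. Commercial magnetic streptavidin beads are easier if you can buy them.

- Couple about 2 mg of streptavidin per ml of beads in amine-free buffer, then quench and wash.
- Anneal a 5′ biotin-TEG strand with a slight excess of its complement. Load 200 pmol onto 30 µl of beads in 1 M NaCl, checking uptake by A260.
- Preclear 1 to 2 mg of extract per sample on DNA-free beads. Use 20 mM HEPES pH 7.9, 100 mM KCl, 2 mM MgCl2, 1 mM DTT, 10% glycerol, 0.05% NP-40 and protease inhibitors.
- Add about 20 µg of poly(dI-dC), then bind for one to two hours at 4 °C.
- Wash three times in binding buffer and twice without detergent or glycerol, then submit for on-bead digestion.

Use scrambled DNA if you don't know the critical bases. Include beads alone, a competition with 20-fold excess free element, and ideally a known binding site as a positive control. Rank hits by enrichment over the mutant, since abundant DNA-binding proteins will appear everywhere.

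Run a gel shift first to tune salt and competitor, using extract from cells grown where the element is active.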